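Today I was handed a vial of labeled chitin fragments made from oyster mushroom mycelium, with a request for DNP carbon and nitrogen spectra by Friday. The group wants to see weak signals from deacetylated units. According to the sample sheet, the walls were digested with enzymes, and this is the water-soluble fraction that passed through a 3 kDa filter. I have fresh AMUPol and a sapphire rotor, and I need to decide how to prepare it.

The fungal origin makes me pause, because intact mycelium can stay unenhanced after mixing and need 10–15 minutes of grinding in the radical solution. That problem seems to come from packed walls keeping the radical away. These fragments are soluble and have passed through an ultrafilter, so no wall remains. I will simply dissolve them in 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), load the rotor and cool it to about 100 K. After the routine microwave on/off check on the anomeric peaks, I can start acquiring.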